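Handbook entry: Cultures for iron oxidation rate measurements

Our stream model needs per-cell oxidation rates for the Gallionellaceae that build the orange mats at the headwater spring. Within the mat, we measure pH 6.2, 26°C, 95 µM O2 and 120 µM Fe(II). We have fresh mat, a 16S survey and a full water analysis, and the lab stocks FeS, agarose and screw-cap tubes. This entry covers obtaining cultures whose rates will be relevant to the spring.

Relevant rates require organisms selected under spring conditions. Semisolid overlays supply too little O2 and Fe(II), and their agarose may feed heterotrophs. In liquid over a flat plug, cells sink with their oxides onto nearly anoxic FeS. Give them an FeS-free shelf to land on, and match field concentrations there.

1. Match the spring's Na, K, Mg and Ca, checking conductivity, because generic medium tends to enrich less well. Include 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals. After autoclaving, match pH and alkalinity with bicarbonate and CO2.
2. Set 1–2 mL of sterile medium with 0.5% agarose in a 10 mL screw-cap tube for 30 minutes. This forms the base.
3. Mix FeS suspension 1:1 with medium, add 1.3% agarose and autoclave. Set 0.5–0.8 mL against one side with the tube tilted about 45°. Leave some base exposed, since this shelf keeps settled cells off the FeS.
4. Add 4 mL of agarose-free medium under air. Oxygen declines with depth, so a leaner headspace would probably starve the shelf.
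5. Follow uninoculated tubes for two weeks, measuring shelf O2 by microelectrode and Fe(II) colorimetrically. Expect roughly 70–80 and 40–150 µM, respectively. Try adjusting plug size or liquid depth to approach field values.
6. Inoculate with 100 µL of 10^-4 to 10^-6 mat dilutions, since dilution removes rarer competitors. Incubate in darkness at 26°C for 14 days.
7. Harvest shelf precipitates and rank tubes by the qPCR ratio of Gallionellaceae to total bacterial 16S copies. This ratio is not a cell fraction.
8. Take the best through three or four dilution series to 10^-7 and check purity, because contaminants distort per-cell rates.

Before measuring rates, compare your isolates with the survey, as the dominant lineage can be missed. Experience with this design is limited, and much hotter sites are untested.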